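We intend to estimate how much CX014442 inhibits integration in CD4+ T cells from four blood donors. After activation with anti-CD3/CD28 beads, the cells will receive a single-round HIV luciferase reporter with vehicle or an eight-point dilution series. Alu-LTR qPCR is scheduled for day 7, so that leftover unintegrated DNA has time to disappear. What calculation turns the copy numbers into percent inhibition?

Write E(d) for day 3 copies per cell at dose d, and r(d) for the fraction retained on day 7. The late count is E(d) × r(d), so

late fraction of vehicle = [E(d)/E(0)] × [r(d)/r(0)].

The two harvests agree only if retention is shared. Here it is not, because vehicle copies fall sharply while copies stay stable with CX014442 above its IC50. The second factor therefore exceeds one, and the drug looks weaker on day 7. Expressing cells are probably being outgrown, but the algebra holds whatever the cause.

To obtain both factors, run nested Alu-LTR qPCR on replicate cultures on days 3 and 7. Correct for background using uninfected cells and reactions lacking Alu primers, and normalize to CCR5. For each donor, calculate r(d) as day 7 divided by day 3 at every dose, including vehicle. Unequal ratios show that harvest time matters.

Although the days have not been compared for accuracy, the early value precedes this uneven loss. Report both curves, and estimate inhibition as 100 × [1 − E(d)/E(0)].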